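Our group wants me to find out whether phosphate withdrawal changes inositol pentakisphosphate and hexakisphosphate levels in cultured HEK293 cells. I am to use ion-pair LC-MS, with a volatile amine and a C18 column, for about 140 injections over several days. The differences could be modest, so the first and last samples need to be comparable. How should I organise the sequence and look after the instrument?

There is a warning worth borrowing from another highly phosphorylated molecule. In ion-pair HPLC of E. coli extracts, ppGpp splits into sharp and flat parts after 30–50 runs on at least one kind of core-shell C18. The column looks spent, yet it reportedly serves for about 250 runs, and routine EDTA washing restores the peak. Whether my analytes and hardware will behave that way is an open question, but simply replacing a suspect column could be wasteful.

1. I will record standards on the new column and keep frozen aliquots. Every ten injections I will thaw one and compare its shape with that reference. I will also randomise the sample order.

2. Before starting, I will confirm that the packing tolerates pH 8.0.

3. If the standard deforms, I will move the column to a separate pump, keeping the nonvolatile wash out of the mass spectrometer.

4. I will rinse with mostly water, wash with 50 mM EDTA at pH 8.0, and rinse thoroughly with mostly water again, since EDTA can precipitate in acetonitrile.

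5. I will re-equilibrate and reinject the standard. If it recovers, I will keep the column and wash routinely, trying every 20–25 injections at first. Otherwise I will suspect damage or other fouling, and replace the column only if the peaks I quantify have deteriorated.

6. I will test quantification separately, by spiking known amounts into extract and checking recovery and separation from neighbouring peaks.

That last step matters most, because a handsome standard does not prove that an extract can be measured. In E. coli, washing still leaves ppGpp and pppGpp unreliable by UV, and they need their own anion-exchange run. Its phosphate eluent would not suit my spectrometer, so I cannot simply copy it.

I will commit the real samples once the spiked extracts pass, and develop a separate separation for any analyte that fails.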